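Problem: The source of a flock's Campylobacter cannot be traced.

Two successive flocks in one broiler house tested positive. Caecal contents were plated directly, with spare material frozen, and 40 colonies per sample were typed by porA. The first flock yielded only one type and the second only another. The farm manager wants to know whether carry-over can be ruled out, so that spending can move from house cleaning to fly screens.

Action: Keep carry-over under consideration, because the flocks may share an abundant type. Even without enrichment, dozens of matching picks can all come from a minority type while another grows unpicked on the same agar. Further picking will not correct this.

Deep-sequence porA amplicons from both flocks' frozen contents to estimate abundance. Where plates remain, harvest and sequence all growth, including confluent patches, to see what was culturable. Then compare the flocks. A shared type is compatible with carry-over but does not prove it, since one porA type can include several strains.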